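A signal that survives a journey tells you where it ended up, and may say little about where it began.

Take plasma cells, loaded into microscopic vials so that each one's secreted antibody is caught beside it. While they share the loading liquid, even on ice, antibody escapes to other vials and makes non-secretors appear active. The cure is to mop it up in transit.

Or take natural killer cells grown alongside activated T cells. Contact transfers the T cell protein CD3 onto them, so a cytometer misclassifies them. Here the cure is to stain the killer cells before the two meet. The routes differ, but each recipient is judged by something another cell made.

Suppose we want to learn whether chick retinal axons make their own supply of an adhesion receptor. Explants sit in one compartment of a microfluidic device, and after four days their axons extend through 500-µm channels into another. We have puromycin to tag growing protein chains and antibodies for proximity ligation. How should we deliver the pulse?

Our question is also about authorship, with a busy producer attached to the site of measurement. Even a small exported share can loom large at a quiet destination. Think of the explant as the plasma cell or T cell, and the axon as the recipient. Bathing both could persuade us that axons make a receptor that they only receive.

For chick retina that is a suspicion. In rat cortical neurons, though, somatic labelling can produce axonal puncta across 750-µm grooves in just 15 minutes, so we can't trust distance and speed. With the route unknown, mopping up is no option, and selective labelling is the better model. Pulse only the axonal compartment, keep its volume lower, and fix straight away. The explant should be unlabelled, and axonal signal should exceed that in inhibitor-pretreated axons. In matching devices, pulse only the explant, with volumes reversed, and measure how much signal appears in the axons.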